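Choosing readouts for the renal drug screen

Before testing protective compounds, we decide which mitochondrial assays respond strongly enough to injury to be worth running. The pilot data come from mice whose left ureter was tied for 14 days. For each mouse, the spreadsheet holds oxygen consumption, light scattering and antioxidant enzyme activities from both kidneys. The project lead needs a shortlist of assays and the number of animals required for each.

1. Run a new pilot with concurrent sham-operated mice before dropping any assay. The right kidney filters more and shares the injured animal's blood, and its mitochondria can be substantially impaired by day 14. An assay that reads alike on both sides may be detecting damage in both.
2. Process sham, right and tied kidneys together at equal protein concentration, so that handling cannot mimic injury.
3. Estimate tied − sham, right − sham and the paired tied − right difference, each with a confidence interval. The third equals the first minus the second, so the existing spreadsheet cannot reveal any shared change.
4. Repeat this for every assay, including respiration on both pyruvate plus malate and succinate plus rotenone. One readout can be spared while another falls, and an antioxidant enzyme that rises only on the right can look like a loss on the left.
5. Base the shortlist and animal numbers on the effect against sham, its between-animal variation and the smallest rescue worth detecting. Ranking by side differences could discard your most responsive assay.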